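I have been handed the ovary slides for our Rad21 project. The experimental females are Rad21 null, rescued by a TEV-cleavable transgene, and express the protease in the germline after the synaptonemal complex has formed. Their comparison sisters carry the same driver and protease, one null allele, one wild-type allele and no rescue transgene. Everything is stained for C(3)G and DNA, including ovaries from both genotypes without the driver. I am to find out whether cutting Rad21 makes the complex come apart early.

Before I accept the sisters as a baseline, I need to know whether anything in them gets cut. Induced siblings cause trouble when they make both cleavable and wild-type Rad21. They build vulnerable subunits into the structure and then lose them, which can give about half the full phenotype even though one gene copy is normally enough. Such flies belong in a partial-loss group.

These sisters have no rescue transgene. All their Rad21 is wild type, so the protease has no target in their cohesin. They are a valid negative control, and I can go ahead with the planned comparison.

1. I will code the slides so that I score them blind, and take about 30 ovarioles per genotype.
2. I will confirm that C(3)G first forms normal threads, because I can only claim a maintenance defect if assembly succeeded.
3. I will stage each egg chamber by its size in an equatorial section.
4. For each ovariole, I will record the stage at which C(3)G becomes nucleoplasmic with only dots left on chromatin. Centromeric patches persist, so I should not wait for the signal to vanish.
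5. I will compare the experimental females with their sisters, and with their own driverless counterparts, by Mann-Whitney tests. The shift could be less than one stage.
6. I will check that the sisters and both driverless groups agree, with disassembly finishing around stage 7. Agreement would argue against an effect of the protease alone or of gene dosage.

If only the experimental females lose the complex early, I will report that intact Rad21 is needed to maintain it.

Labs have had mixed results with animals carrying both forms of a protein, so the partial loss may not occur everywhere. Should a later cross produce that genotype, I will check it with and without induction. Today's slides need no extra cross.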